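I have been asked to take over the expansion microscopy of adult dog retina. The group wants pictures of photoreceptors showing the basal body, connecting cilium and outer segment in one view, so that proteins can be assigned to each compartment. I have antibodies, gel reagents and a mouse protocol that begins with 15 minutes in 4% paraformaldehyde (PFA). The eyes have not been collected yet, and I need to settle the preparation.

In expanded dog retina, a normal cilium can sit beneath a ruined outer segment. Fifteen minutes of fixation holds the cilium but leaves outer segments broken and unevenly swollen, probably because their membrane stacks are not stabilized enough.

So my main change is to give each eyecup 3 hours in 4% PFA and another 24 hours in 2% PFA before I punch it and peel off the retina. My instinct says that this much crosslinking will restrict swelling, but I can still expect roughly fourfold expansion, with centrin and CEP290 in their usual places. I must keep the 90 minutes of SDS denaturation at 95°C, since the schedule is only known to work with that step.

Tubulin alone will not tell me whether I succeeded. I will stain rhodopsin and cone arrestin and compare shapes with an unexpanded section. Separately, I will divide final by initial gel diameter, looking for about 4.2.

The evidence is limited, and the shortest adequate time is unknown. If an antibody is faint, I will try both schedules on matched tissue.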